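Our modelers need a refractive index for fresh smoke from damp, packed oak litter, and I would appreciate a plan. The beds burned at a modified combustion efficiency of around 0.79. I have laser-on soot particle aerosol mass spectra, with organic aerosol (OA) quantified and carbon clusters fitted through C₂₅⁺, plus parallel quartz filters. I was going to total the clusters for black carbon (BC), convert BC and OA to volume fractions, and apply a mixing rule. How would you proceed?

Recalculate BC before mixing anything. In smoldering smoke, C₅⁺ and heavier clusters can inflate it about tenfold, probably through laser charring of organics, making your modeled particles too absorbing. C₅⁺ is the worst offender, so use BC = (C₁ + C₂ + C₃ + C₄)/(RIE × CE), with nitrate-equivalent signals, a four-ion relative ionization efficiency (RIE) and your collection efficiency (CE). Divide by simultaneous laser-on OA. Since this cutoff has had little testing, compare the ratio with thermal-optical elemental carbon divided by 1.8 times vapor-corrected organic carbon. Then derive your volume fractions.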